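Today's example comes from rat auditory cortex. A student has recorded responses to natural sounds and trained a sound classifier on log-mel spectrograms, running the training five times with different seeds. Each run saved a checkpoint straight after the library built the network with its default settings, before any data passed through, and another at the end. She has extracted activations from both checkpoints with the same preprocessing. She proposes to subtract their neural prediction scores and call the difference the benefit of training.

Can she do that? Think about when such a subtraction misleads us. It happens when someone manufactures an untrained network by shuffling a trained one. The weights are typically larger than they were at the start, and once scrambled they can lose information about the sound, perhaps because units saturate. The control sinks, and training gets the credit.

Now look at where her first checkpoint came from. It is the default initialization, saved before the network saw anything. It contains no trained weights and no learned normalization statistics. She has a real untrained network, and her subtraction is right.

So let us carry it out. For every seed and layer, she fits a regression from the starting activations to the neural responses, and another from the final activations. She uses the same time lags and data splits, tunes the regularization on validation data, and scores on held-out sounds.

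She also fits that regression to the log-mel input, as she would in any such analysis. We expect the early layers of the starting network to land close to it. Only a large shortfall would send her looking for saturated or silent units.

Then she picks an acoustic baseline on validation data, trying a cochleagram as well as log-mel. Both compress amplitude, which matters because an uncompressed spectrogram would make the networks look better than they deserve.

Finally, she takes the final score minus the starting score within each run, averages across the five runs, and reports the spread, with the acoustic baseline on the same plot. If the difference is small, she can take it at face value, since a network given spectrograms has useful features from the outset. She has no further control to build and no correction to apply. The difference means what she says it means.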